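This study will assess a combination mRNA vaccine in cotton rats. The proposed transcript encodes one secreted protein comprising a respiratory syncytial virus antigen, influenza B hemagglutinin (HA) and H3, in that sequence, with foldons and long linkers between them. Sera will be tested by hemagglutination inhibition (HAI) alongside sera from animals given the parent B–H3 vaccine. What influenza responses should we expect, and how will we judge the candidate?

The usual analysis would compare candidate with parent and attribute any shortfall to carrying an extra antigen. That confounds the addition with its position. In mice given foldon-linked mRNA vaccines, an upstream antigen can reduce HAI against B HA, and sometimes its neighbor, even with long linkers. For cotton rats and this partner, that is a risk of unknown size.

We will therefore add an arm with B HA leading and the new antigen at the C-terminus, matched to the proposed candidate in dose and schedule. Before dosing, we will compare secretion, assembly and conformation-sensitive antibody binding, and define the largest acceptable titer loss. Matching cell results will not replace serology.

Two weeks after the boost, we will calculate geometric mean titer ratios between arms, with confidence intervals, separately for B and H3. We will also measure antibodies to the added antigen.

The original candidate will advance only if both intervals exclude an unacceptable loss against the B-first arm. Otherwise we will choose B-first, or encode the added antigen separately if that version also underperforms.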